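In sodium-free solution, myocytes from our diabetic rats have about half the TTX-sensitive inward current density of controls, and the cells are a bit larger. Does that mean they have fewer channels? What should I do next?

Not necessarily. Lower density could mean fewer channels, the same number in more membrane, more opposing outward current, or channels that are less available or conduct differently. First compare current in pA and capacitance separately. Capacitance would have to double to explain the whole result, so slightly larger cells probably account for only part of it.

Assuming calcium is the charge carrier, you are probably measuring the TTX-sensitive calcium current attributed to sodium channels. Pipette caesium or potassium can flow out through these channels, so TTX subtraction gives calcium influx minus that efflux. If you used either, repeat both groups with an impermeant internal: 150 mM NMDG, 4 mM MgATP and 5 mM EGTA, brought to pH 7.3 with HCl. Sample the same ventricular region, since the balance can vary regionally.

Next, measure ordinary sodium current in the same cells. Record sodium-free first to avoid carryover, then in 5 to 10 mM sodium at room temperature, with NMDG inside and about 80% series resistance compensation. Block L-type current with 10 µM nifedipine and subtract records in 30 µM TTX, since cardiac channels are relatively resistant. If both currents halve, that favours fewer functioning channels per unit area. If only the sodium-free current falls, consider altered selectivity or a different channel subpopulation.

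Check availability in those recordings too, because a negative shift in inactivation can halve the current with no channel loss. Hold at −120 mV, and run a full I–V and an inactivation curve with 500 ms prepulses from −140 mV. If the deficit disappears after the most negative prepulses, gating is the explanation. Match the time after break-in, as inactivation drifts negative during dialysis, and interleave the groups using the same solutions, because trace sodium can contribute substantially to such a small current.

If maximal sodium current is still reduced, measure Nav1.5 by surface biotinylation alongside total protein, which separates reduced expression from impaired trafficking. Immunostaining is a useful, less quantitative alternative. If surface protein is unchanged, nonstationary noise analysis or single-channel recording can separate channel number from open probability and conductance.

Aim initially for five or six rats per group, and analyse cells nested within animals. For now, describe the result as reduced net TTX-sensitive current density.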